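Intracellular staining is meant to count the monkey blood cells that make interferon after stimulation. I read that it detects only what is retained once secretion is blocked. Sooty mangabey cells respond briefly, so a late block can make a real response look absent.

Something similar follows induced deletion of a gene needed by mouse sperm precursors. Cells lose the protein within days and then die, leaving late samples full of cells that escaped deletion. In both cases, the evidence is gone before anyone collects it.

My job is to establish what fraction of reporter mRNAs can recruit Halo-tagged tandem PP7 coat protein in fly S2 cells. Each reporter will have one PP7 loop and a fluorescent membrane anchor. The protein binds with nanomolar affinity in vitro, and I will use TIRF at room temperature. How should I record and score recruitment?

A bound protein could be as fleeting as the interferon response or the doomed cells, in which case occasional images would make working reporters look empty. However, my events have no shared starting time, so looking earlier cannot help. I must look often.

In human U2OS cells, this protein leaves a single loop after about 3.6 s on average, and the loop keeps being reoccupied. Nobody knows why exchange is so fast, and in fly cells I can only suspect it. I will first measure dwell with 1 nM ligand and frames 0.3 s apart, varying laser power to check for bleaching. If visits are similarly brief, I will label at 100 nM, image every 2 s for 5 min, and count any mRNA with at least one 8 s visit as positive.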